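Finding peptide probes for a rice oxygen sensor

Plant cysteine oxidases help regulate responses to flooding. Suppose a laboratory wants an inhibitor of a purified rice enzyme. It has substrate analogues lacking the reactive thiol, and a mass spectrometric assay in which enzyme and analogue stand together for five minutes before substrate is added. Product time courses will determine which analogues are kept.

A quick reading could discard real inhibitors as activators. Prior exposure to unreactive mimics can accelerate Arabidopsis PCO4 several-fold, even relative to an equally aged vehicle control. Whether the rice enzyme shares this behaviour needs checking.

Test a few analogues both ways, delivering them with substrate in one set and ahead of substrate in another. For each order, divide the initial rate by its own vehicle rate. If preincubation raises this ratio, screen by simultaneous addition and study preincubation separately. If the orders agree, the existing routine remains reasonable.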